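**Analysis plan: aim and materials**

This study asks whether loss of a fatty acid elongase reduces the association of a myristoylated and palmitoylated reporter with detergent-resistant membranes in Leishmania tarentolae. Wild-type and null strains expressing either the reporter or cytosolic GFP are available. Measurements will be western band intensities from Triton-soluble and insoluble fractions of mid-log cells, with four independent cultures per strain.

**Primary condition.** Strains will be compared at an intermediate extraction temperature. The customary 4°C and 37°C conditions will serve as controls, because they drive the reporter toward complete retention or release and can conceal differences in affinity.

**Calibration.** A wild-type pilot spanning 15–25°C will identify the onset of solubilization, as the suggested 20°C has not been widely validated. That temperature will be recorded before mutant samples are processed and maintained by a regulated block.

**Measurement.** Cells at 10⁷/mL will receive 10 minutes in 1% Triton X-100 in PBS. Equivalent proportions of each fraction will be blotted. The outcome is the background-corrected pellet/soluble ratio, analyzed by Welch's t-test.

**Validity.** Wild-type reporter must pellet at 4°C and dissolve at 37°C. Cytosolic GFP must be soluble in every condition, and microscopy must confirm membrane targeting.

**Interpretation.** A reduction confined to the primary condition will be reported as partial weakening. It will not be attributed specifically to membrane lipids, acylation or anchoring proteins without further evidence.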